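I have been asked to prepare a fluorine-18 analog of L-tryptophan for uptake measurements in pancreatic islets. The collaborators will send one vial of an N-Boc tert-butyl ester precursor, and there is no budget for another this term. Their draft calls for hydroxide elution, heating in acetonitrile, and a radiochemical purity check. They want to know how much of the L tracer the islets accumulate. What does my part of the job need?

I should elute with tosylate and measure enantiomeric excess (ee) before and after labeling. Boc tyrosine-type esters partly racemize during heated fluorination, probably because base removes the alpha proton. For their tert-butyl ester, hydroxide costs about 20 points and tosylate about half that. I cannot assume those figures for tryptophan, but they are good reason to check, and an achiral purity trace would miss the problem.

My starting procedure will be this:

1. I will rinse a 46 mg carbonate QMA cartridge with 2 mL of water only. Omitting bicarbonate lowers the aqueous eluate pH, though it may or may not help ee.
2. I will trap the fluoride and wash with 0.5 mL of anhydrous methanol.
3. I will elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol.
4. I will evaporate at 60 °C for 5 minutes under reduced pressure and argon.
5. I will add 5 mg of precursor in 0.5 mL of anhydrous acetonitrile and heat at 85 °C for 5 minutes.

The chiral analysis matters most. I need a racemic standard to resolve first, since otherwise a single peak proves nothing. Then I can calculate ee = 100 × (S − R)/(S + R) for precursor and product.

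If the esters coelute, the tyrosine procedure is to hydrolyze the labeled product in 6 M HCl at 120 °C for 10 minutes, neutralize, and use a teicoplanin column. Indoles can degrade in hot acid, so the standard of known ee treated alongside must show that my compound survives with its ratio intact.

Low starting ee would mean that the collaborators must fix their synthesis. A substantial drop during labeling would justify requesting an N-trityl tert-butyl version next term. That is the best bet, although its advantage among the tyrosines may partly reflect other differences, and it would need the same check.

I will schedule the tosylate run and chiral analysis before anyone prepares islets.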